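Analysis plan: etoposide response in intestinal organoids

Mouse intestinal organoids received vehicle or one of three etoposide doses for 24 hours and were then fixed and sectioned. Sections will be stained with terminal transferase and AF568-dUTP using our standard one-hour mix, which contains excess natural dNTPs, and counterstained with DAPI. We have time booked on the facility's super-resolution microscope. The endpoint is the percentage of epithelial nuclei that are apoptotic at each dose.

A DNA end becomes visible only if the tail added to it contains a dye. Terminal transferase appears to add natural nucleotides much faster than bulky fluorescent ones, so a short reaction rich in dNTPs can leave some ends dark. When breaks are counted individually, those ends are lost from the result, and the remedy is about 12 hours at 37 °C with 50 µM dye-dUTP and 10 µM dNTPs.

Our endpoint, however, is the fraction of apoptotic nuclei. Each has so many ends that partial labelling makes it clearly positive. We will therefore keep the one-hour stain.

Every batch will include a DNase-treated section as a positive control and a section without enzyme to establish background. We will outline epithelial nuclei in the DAPI channel, exclude debris shed into the lumen, and set an intensity threshold from the controls while blind to dose. The apoptotic percentage will be 100 times the number of positive nuclei divided by all nuclei scored. Doses will be compared using independent organoid preparations as replicates.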